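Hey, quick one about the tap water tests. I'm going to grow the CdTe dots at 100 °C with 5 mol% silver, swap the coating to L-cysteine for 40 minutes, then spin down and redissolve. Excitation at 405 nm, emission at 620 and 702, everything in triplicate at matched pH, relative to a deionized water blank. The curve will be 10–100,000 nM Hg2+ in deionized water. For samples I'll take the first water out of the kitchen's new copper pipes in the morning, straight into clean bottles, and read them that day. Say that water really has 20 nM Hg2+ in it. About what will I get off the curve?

Water left overnight in new copper pipes often carries roughly 0.5–2 mg/L copper, or 8–30 µM, which is around a thousand times your mercury. Cu2+ strongly quenches cysteine-capped CdTe by binding at the surface and creating nonradiative traps. Silver doping won't prevent that, and you can't count on the two bands responding equally so that it cancels in a ratio. Your deionized standards and blank contain no copper, so its effect gets counted as mercury. Flush the tap, measure the remaining copper and check mercury by cold-vapour fluorescence or ICP-MS.

As planned, you'll get a copper-dominated reading far above 20 nM, plausibly hundreds of nanomolar to many micromolar in apparent mercury.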